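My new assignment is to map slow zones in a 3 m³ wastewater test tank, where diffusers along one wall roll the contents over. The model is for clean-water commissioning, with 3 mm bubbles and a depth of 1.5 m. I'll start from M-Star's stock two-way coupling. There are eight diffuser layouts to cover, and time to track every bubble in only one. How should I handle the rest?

Sludge rheology would normally come first, but this tank will hold clean water. What I must think through is letting a few computed objects do the mechanical work of many. If their force doesn't grow in step with the number they replace, the whole flow weakens.

For me those objects would be bubble parcels, whose force M-Star scales by default with the square root of their count. In pilot airlifts, parcels of 50 lose half the circulation while kLa barely shifts. My tank is also gas-driven, so I suspect I'd map dead zones that don't exist, though I can't assume the same size of error.

I'll set the third-law coupling exponent to 1, which recovers individual-bubble velocities in those airlifts, and use the smallest parcels I can afford. Since full coupling can destabilise industrial models, I'll also inspect the surface and look for gas fractions above one. My one fully tracked layout will be the reference, and its parcel version must match it on velocity and holdup separately before I run the other seven.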